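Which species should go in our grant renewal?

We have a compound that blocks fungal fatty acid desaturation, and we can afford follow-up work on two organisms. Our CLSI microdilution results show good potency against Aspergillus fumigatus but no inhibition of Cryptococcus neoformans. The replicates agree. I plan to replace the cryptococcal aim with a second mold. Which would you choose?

CLSI results come from plates grown in air, with about 0.04% CO2, while tissue has about 5%. A desaturation inhibitor can fail against Cryptococcus in air yet work at tissue levels, so check before replacing that aim.

Inoculate two dilution plates from one suspension in MOPS-buffered RPMI, without serum or Tween 80. Incubate one in air and one in 5% CO2, both at 35°C for 72 hours. Read each against its own well-grown control. Keep the aim if the CO2 MIC approaches your Aspergillus value. Evidence is limited, so let your plates decide.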